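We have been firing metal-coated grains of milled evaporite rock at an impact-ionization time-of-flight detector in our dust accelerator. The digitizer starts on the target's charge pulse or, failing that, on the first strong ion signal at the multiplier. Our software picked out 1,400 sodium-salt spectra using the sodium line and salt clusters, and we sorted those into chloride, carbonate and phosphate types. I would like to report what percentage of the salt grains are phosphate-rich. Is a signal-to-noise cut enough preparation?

A signal cut will miss the main risk, which is that phosphate grains were lost before you reached 1,400. A recording started by an ion omits that ion and everything lighter, and in salty grains this usually removes Na⁺ at 23 u. Chlorides and carbonates can still enter your class through their clusters. Phosphates lack those clusters and can be rejected even with excellent peaks at 125, 165 and 187 u. I would proceed in this order.

1. Label every spectrum as impact-triggered or ion-triggered, using the acquisition log or the presence of the early lines. Tabulate salt type against that label.

2. Find f, the impact-triggered share of the 1,400. If all k phosphate spectra are impact-triggered, the probability of that happening by chance is f^k. If only most are, use the binomial tail.

3. If the association is strong, remove ion-triggered spectra from both numerator and denominator. This is the step that matters most. With k phosphate spectra among N remaining salt spectra, report p = k/N with standard error √[p(1−p)/N], or an exact binomial interval for small counts. If a third of your class remains, the percentage could roughly triple, but measure your own factor.

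4. Recount chlorides and carbonates in the same subset before forming ratios to phosphate. Multiplying a raw ratio by f is only a rough substitute.

5. Give the unrestricted percentage as a conservative low estimate, and see whether your conclusions survive it.

The proposed mechanism rests on few events and has not been directly tested. Check it by cropping your impact-triggered spectra just after Na⁺ and rerunning the software, and search the rejected ion-triggered spectra for the phosphate pattern. The correction also assumes that all three salts trigger on impact equally readily. If phosphates do so more readily, it will overshoot.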